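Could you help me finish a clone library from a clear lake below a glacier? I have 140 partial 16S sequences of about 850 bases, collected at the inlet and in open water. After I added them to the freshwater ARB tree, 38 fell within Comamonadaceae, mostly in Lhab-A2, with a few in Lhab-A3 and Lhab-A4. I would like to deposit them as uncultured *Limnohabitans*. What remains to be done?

Hold off on that name. Lhab-A2 seems to contain both true *Limnohabitans*, called LimD, and relatives of *Polaromonas*, and your lake could harbour either. Adding clones to a fixed alignment also preserves its errors, which matter when genera differ by so little.

Start by exporting references from across your three tribes. Add nearly complete sequences from cultures of all adjacent genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, because a misplaced reference needs its real relatives present to join them. Most importantly, degap everything and align it afresh with your clones in MAFFT.

Run maximum likelihood and Bayesian analyses under the best-fitting model. Repeat with everything cut to your 850 bases, and with the original alignment for comparison. Believe the realigned groups that keep their support at both lengths. If Lhab-A2 divides, see which side takes each clone.

Then inspect the R-BT065 and Rho-BAL47 sites wherever you cover them. LimD has both targets, while the *Polaromonas* relatives have neither. Lhab-A3 lacks R-BT065 despite being *Limnohabitans*.

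Deposit a genus name only where stable placement and available signatures agree, noting that LimD was defined solely from environmental sequences. Submit the rest, including Lhab-A4, as Comamonadaceae with the tribe noted.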